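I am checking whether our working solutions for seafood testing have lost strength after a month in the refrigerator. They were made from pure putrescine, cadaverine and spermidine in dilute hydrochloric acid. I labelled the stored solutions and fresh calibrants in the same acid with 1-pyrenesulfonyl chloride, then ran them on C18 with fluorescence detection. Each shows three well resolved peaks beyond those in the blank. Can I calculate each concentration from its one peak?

Linear polyamines each give a single peak when fully labelled with this reagent. Searching out several peaks and adding them becomes necessary with histamine, which can form three products, possibly through its imidazole ring, including one that elutes just after cadaverine. Your solutions contain only linear amines, so ordinary integration is right.

Match each peak to its fresh standard and fit area against concentration. For each stored solution, subtract the intercept from the area, divide by the slope and apply any dilution factor. Compare that result with the concentration originally prepared.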